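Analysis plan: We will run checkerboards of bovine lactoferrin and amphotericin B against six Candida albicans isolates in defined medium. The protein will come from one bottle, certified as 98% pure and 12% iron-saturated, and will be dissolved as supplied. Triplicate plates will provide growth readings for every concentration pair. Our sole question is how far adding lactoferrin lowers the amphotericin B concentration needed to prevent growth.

Bovine lactoferrin products with equal spare iron-binding capacity can differ about eightfold in potency when acting alone on yeasts. Measuring that activity calls for testing a second source alongside. Our endpoint, however, concerns synergy with amphotericin B, which varies little between sources and persists after iron loading.

For each isolate, we will divide the drug's minimum inhibitory concentration without lactoferrin by its value at each lactoferrin concentration, and report the fold reductions with their replicate ranges. We will use the single bottle as supplied.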